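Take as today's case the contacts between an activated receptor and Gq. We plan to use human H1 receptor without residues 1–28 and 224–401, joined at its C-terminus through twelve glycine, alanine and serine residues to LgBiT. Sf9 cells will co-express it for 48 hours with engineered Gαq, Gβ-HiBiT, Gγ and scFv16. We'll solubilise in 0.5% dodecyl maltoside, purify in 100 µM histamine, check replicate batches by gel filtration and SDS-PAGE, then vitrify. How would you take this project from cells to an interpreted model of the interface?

If this ended in a wrong model despite clean gels and a symmetrical peak, I would first suspect the tether. LgBiT and HiBiT hold receptor and G protein together whether or not they couple, so co-purification cannot show that the fusion is harmless. To mislead you, though, it would have to impose a well-ordered false interface. The receptor tail and flexible twelve-residue linker should mainly raise local concentration, and they lie across the membrane from the histamine pocket. Poor coupling would more probably give a smeared G protein than a convincing wrong pose, so I would keep the fusion.

The other thing those checks cannot see is an engineered contact being described as native. scFv16 normally needs a Gi-derived N terminus on Gαq, and your deletion removes most of intracellular loop 3. This limits claims about αN and that loop, but should spare the central interaction between the α5 helix and the receptor cavity. Align your exact Gα sequence with native Gq before assigning contacts, especially if it uses a mini-Gs scaffold.

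I would go ahead. Form the complex in the lysate with histamine and apyrase, solubilise as planned, preferably with cholesteryl hemisuccinate, and affinity-purify while lowering the detergent or exchanging into LMNG. Keep 100 µM histamine through gel filtration, then concentrate and vitrify the peak containing all components. Classify for particles with a firmly engaged G protein and refine locally around the interface, aiming for roughly 3 to 3.5 Å. The NanoBiT will probably be invisible.

Build only side chains supported by density. Expect histamine near Asp107, an outwardly displaced TM6, α5 inserted among TM3, TM5 and TM6, and intracellular loop 2 against Gα. Test the key contacts by mutation in full-length receptor with native Gq, measuring calcium or inositol phosphate responses at matched surface expression. The likely result is a sound model of the core interface in the nucleotide-free state.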